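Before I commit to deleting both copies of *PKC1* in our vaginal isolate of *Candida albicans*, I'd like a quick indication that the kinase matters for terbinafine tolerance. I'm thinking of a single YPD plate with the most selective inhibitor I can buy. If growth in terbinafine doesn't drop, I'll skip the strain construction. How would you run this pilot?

Run it with staurosporine at 37.5 ng/mL and terbinafine at 2 µg/mL, separately and together, beside a vehicle control. Take OD600 after 48 hours at 30°C in YPD.

The more selective option, cercosporamide, could cancel a worthwhile project. In one clinical isolate in that medium, it augments fluconazole and fenpropimorph but misses terbinafine, even though staurosporine augments all three and losing *PKC1* makes laboratory strains hypersensitive to terbinafine.

Staurosporine inhibits many kinases, so proof will come from your mutant. If the combination suppresses growth beyond what the single compounds explain, build the deletion.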